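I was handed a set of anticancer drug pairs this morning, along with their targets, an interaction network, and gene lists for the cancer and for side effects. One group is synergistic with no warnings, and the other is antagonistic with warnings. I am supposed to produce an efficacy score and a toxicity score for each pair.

I could use shortest-path separation, but the synergistic group will probably lie nearer both lists, so I cannot call nearness dangerous. I need to see where the targets' influence concentrates. I'll run a random walk from each pair's pooled targets with restart probability 0.5, keep non-seed genes above the ranked curve's elbow, and test disease and toxicity enrichment separately. I expect disease scores to be higher in synergistic pairs, and general and liver toxicity scores in flagged pairs. Cardiac and neural scores may stay backward, so I'll check those lists for shared disease genes.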